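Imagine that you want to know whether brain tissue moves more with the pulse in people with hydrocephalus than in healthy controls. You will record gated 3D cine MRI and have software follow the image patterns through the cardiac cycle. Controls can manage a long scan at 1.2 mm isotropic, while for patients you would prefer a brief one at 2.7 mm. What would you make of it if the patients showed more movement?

You might be seeing your protocol. In healthy human brains, on 3T balanced steady-state cine, 3D q-aMRI reports more displacement above about 1.8 mm, even with matched processing. Big voxels don't play safe. For diseased brains, the resolution behaviour isn't established, so check. Scan one representative patient twice at each size, alternating within a session. Match matrix and physical smoothing, then compare regional displacements in millimetres. If the sizes disagree clearly more than the repeats, resolution matters. By default, give patients and controls one shared resolution between 1.2 and 1.8 mm, and process them alike.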